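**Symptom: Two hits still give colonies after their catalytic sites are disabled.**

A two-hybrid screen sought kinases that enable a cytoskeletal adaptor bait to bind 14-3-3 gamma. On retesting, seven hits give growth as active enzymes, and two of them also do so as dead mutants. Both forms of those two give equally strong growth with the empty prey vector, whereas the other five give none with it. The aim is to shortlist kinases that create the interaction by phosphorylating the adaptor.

**Action:** Drop those two hits and continue with the other five.

**Reason:** Growth with a dead kinase deserves a second look when it depends on the prey. In that case, the kinase may be physically linking the partners, and the link can conceal an additional effect of phosphorylation. Here the colonies appear just as readily without the 14-3-3 fusion, so a link to that fusion cannot be what drives the reporter. These are ordinary prey-independent false positives, and they offer no evidence of an enabled interaction.

**Next steps:** Validate the five as usual in mammalian cells, expressing the adaptor alongside active kinase, dead kinase or empty vector and confirming comparable protein levels. Quantify phosphoprotein stain per total protein in adaptor immunoprecipitates, and the fraction of input adaptor captured on recombinant 14-3-3 beads. Shortlist kinases whose active form increases both values over both controls by more than the spread between replicates. The two discarded hits need no place in these experiments.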